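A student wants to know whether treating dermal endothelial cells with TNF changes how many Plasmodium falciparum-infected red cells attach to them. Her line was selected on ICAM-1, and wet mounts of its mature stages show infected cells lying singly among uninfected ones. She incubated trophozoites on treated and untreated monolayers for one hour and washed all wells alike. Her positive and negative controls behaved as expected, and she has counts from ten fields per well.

Start from what produces a count. An infected cell must display an adhesin, touch the endothelium and stay attached through washing. Trophozoites already display PfEMP1, so a short incubation reports adhesion provided that their surfaces can reach the monolayer.

That condition can fail in rosetting lines, where attached uninfected cells probably obstruct contact and purified infected cells aggregate. Such lines call for overnight coculture from unpurified rings, followed by inverting the slide in medium to let unbound cells fall off. That remedy has had mixed results across laboratories, and anyone adopting it should check it against a trophozoite start.

Here the mature infected cells lie singly. Nothing covers them, so earlier contact offers no expected gain, and the one-hour assay is appropriate.

She should therefore use her existing counts. For each well, binding density equals total bound infected cells divided by ten times the area of one field in mm². She can then compare treated with untreated wells across independent experiments, using the negative control to judge background under each condition.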